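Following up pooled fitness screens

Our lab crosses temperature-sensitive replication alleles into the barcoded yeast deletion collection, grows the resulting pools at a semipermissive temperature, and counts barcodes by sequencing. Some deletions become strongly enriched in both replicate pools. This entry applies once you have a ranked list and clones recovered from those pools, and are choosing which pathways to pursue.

1. Keep the recovered clones for testing, because a barcode also rises when its carrier acquires a suppressor. Replicate pools share that selection.
2. Heat the clones, query strain and wild type at restrictive temperature until the query's mutant protein is depleted, since cool cultures can hide differences.
3. Immunoblot that protein with a loading control. Withhold pathway assignments wherever it is restored, as this alone could explain enrichment.
4. Backcross and complement before naming a cause, because deletions can alter abundance themselves and some suppressors leave it unchanged.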